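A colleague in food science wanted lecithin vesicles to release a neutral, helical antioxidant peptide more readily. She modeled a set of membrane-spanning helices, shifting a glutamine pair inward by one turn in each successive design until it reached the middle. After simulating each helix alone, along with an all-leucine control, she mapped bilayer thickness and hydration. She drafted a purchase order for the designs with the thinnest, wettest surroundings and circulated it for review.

The glutamines move deeper with every design, and that makes thickness and hydration unreliable guides. Pairs at intermediate depth draw in the most water. Pairs at the center stay fairly dry, yet generally lower the crossing barrier further by depleting the lipid tails around them. Her order may omit the strongest helper.

She can reuse her trajectories if they last at least a microsecond and the helices remain transmembrane. In every frame, she should count tail beads within 2.0 nm of the helix laterally and 0.5 nm above or below the midplane. Subtracting each design's mean from the control's gives the depletion, which should set the ranking. Water within 2.5 nm laterally and 2.0 nm of the midplane can separate near ties. Differences may be just a few percent, so she needs replica errors and should prefer deeper pairs where the counts are inconclusive.

This approach has not worked uniformly across labs. Before ordering, she should recheck the cutoffs for lecithin and compare crossing barriers for the new leaders and her wettest design.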